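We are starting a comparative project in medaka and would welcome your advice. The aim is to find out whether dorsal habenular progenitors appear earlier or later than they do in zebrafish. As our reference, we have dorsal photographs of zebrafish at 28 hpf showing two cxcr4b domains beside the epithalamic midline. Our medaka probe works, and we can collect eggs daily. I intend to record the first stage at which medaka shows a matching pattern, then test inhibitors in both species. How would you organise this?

The symmetry in your 28 hpf reference catches my eye. Zebrafish habenular cxcr4b at that age is undetectable or restricted to a few cells on the left. An even pair of domains consists mainly of pineal projection neurons, and it can be present in mutants that make no habenular progenitors. Matching that picture could date the wrong structure.

Start by rebuilding the reference at about 36 hpf, using zebrafish kept at 28.5°C. Essentially every normal embryo should then show habenular expression. Work backwards through closely spaced stages to find its onset.

To identify the cells, pair the fluorescent in situ with HuC/D antibody and a nuclear label, and section optically from the dorsal side. Trace the pineal first, then record each flanking habenula independently. Let position decide, since neurons in either structure carry HuC/D. Back up the assignment with brn3a at 48 hpf, taking care to leave out the tectum.

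Next, build the equivalent series in medaka. The zebrafish hours come from small samples and will not transfer to this slower-developing fish, and you should not assume identical marker patterns. Stage by morphology, look for cxcr4b outside the pineal, and check whether that territory later expresses brn3a.

Add inhibitors only when you have a stage at which controls are reliably positive, and allow for drug-induced delay. If staining declines, use the nuclei to tell fewer cells from fainter cells. Look at pax6a, neurog1 and neurod4 locally, because their widespread expression can disguise a small gap. Retinal cxcr4b, tectal brn3a and pineal HuC/D help exclude technical failure or a general loss of neurogenesis, although you must validate them in medaka and a drug may harm the pineal too.

Losing both habenular markers favours an early defect, while losing brn3a alone favours a later one. Failed specification, delay and death need additional experiments to tell apart. Restrict your conclusions to the dorsal habenula, as the ventral one has a different origin.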